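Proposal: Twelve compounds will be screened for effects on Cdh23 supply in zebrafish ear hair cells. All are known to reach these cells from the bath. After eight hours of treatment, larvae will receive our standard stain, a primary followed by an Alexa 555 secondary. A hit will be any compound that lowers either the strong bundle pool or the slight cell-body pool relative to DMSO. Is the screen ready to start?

Review: Drug access usually heads the list of doubts in an ear screen, but it is established for these compounds. The weakness lies in the definition of a hit, which assumes that both a plentiful pool and a meagre one have room to fall. A readout that sits at background in the controls returns a negative for every treatment that lowers it. Meanwhile, material already delivered, or still arriving slowly, can keep the other readout high.

A compound that drains the cell bodies but leaves the bundles labelled would thus be discarded as inactive. More larvae would not rescue it, and the bright bundles would suggest that every stain had succeeded.

The screen is therefore not ready. Conjugated secondaries do not reveal cell-body Cdh23 even in wild type, and that half of your readout needs amplified detection. Substitute a biotinylated secondary, at 1:250 overnight at 4°C. Follow it with 25 minutes in avidin-biotin-peroxidase complex, each component at 1:100 in azide-free block, and about 20 minutes in fluorescent tyramide at 1:50, washing between stages.

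Pilot this on DMSO larvae until the cell bodies are clearly brighter than in Cdh23-deficient and no-primary samples, with the reaction still rising. Then fix the timing for every well, rank cell-body effects as relative differences, and use the Alexa stain on duplicate wells for bundles.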